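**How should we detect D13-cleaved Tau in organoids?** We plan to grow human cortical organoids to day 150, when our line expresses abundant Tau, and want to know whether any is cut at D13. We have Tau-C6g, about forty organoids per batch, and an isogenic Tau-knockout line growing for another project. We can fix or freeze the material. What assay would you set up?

**Best answer:** Scarce Tau is the usual fear with organoids, but your harvest age covers that.

The harder part is taking an antibody into a complex material where its selectivity is untested. Its name tells you what it was raised against, but what else it binds depends on the specimen and its preparation.

Any such binding would make your organoids look positive without cleavage. Tau-C6g stains paraffin sections of mouse brain lacking its epitope, so that staining doesn't establish the cut. The responsible molecule is unknown, and I can only suspect that organoids have it too.

I'd start with a denaturing blot of about 20 µg of lysate from each line. Run recombinant human Tau alongside, both intact and digested (about 200 ng with 330 ng of active Caspase-6, at 37°C for one and four hours). A real product should give a Tau-sized band that the knockout and intact Tau lack. If you later want images, require blank knockout sections and loss of signal after preadsorption with cleaved Tau. And leave a bandless blot undecided, since the antibody can miss cleaved Tau from brain and might do the same in organoids.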